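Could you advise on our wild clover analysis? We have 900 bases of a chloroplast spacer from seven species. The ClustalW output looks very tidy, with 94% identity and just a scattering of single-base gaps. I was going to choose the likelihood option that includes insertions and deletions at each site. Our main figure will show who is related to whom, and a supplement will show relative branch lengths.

I would plan two runs. Build the main figure with gaps set to missing data. A tidy, high-identity ClustalW alignment can still hide nonhomologous bases forced into shared columns, and your indel option would read those as real history. This can wipe out its topological benefit and make it slightly worse.

Use the indel option for the supplement, since its benefit on measures involving relative branch lengths often persists.

If the runs disagree about a grouping, report it as uncertain. The expected difference is too small and thinly supported to settle an individual case.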